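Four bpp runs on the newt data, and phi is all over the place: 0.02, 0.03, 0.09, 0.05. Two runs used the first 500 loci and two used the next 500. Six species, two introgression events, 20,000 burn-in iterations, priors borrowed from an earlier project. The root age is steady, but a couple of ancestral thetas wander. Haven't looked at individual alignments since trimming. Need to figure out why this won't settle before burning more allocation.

My best bet is poor mixing, but I've confounded seeds with loci, so first I'll compare runs on the same 500. Disagreement within a pair points to the chains, while disagreement only between pairs points to the data. Heavily overlapping intervals would just mean phi is imprecise.

- For mixing, I'll plot both phis against the wandering thetas and introgression times, since a steady root age proves little. Drift or ESS below 200 calls for about 100,000 burn-in iterations and a longer chain. If either event is bidirectional, I'll check for label switching.

- The borrowed priors may not suit newts. I'll compare their means with observed heterozygosity and divergence, and try a gamma prior with shape 2 on theta. Thetas on short branches may stay vague harmlessly, or I can link them across hybridization nodes.

- A few bad loci could drive a phi this small, and large newt genomes invite paralogs. I'll rank alignments by divergence and heterozygosity, inspect the worst 20 or so per set, and remove clear errors.

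After those cheap checks, I'll run two seeds on one cleaned set with checkpointing, and move to all 1,000 loci once they agree. If they still don't, I'll fit each event separately on fewer species to find the troublesome one. With one sequence per species, dropping species or events can itself change support for a phi this small, so I'd claim the event only if it also holds with all six species and both events.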